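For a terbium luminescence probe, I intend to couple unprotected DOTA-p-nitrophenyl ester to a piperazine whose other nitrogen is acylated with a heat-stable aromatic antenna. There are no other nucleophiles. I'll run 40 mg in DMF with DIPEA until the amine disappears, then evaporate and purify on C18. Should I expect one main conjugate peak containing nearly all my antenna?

The usual worry with piperazines is coupling at both ends, but your second nitrogen is already an amide.

What remains is the assumption that one site of attachment means one product. The incoming partner has functional groups too, and if some end up modified, correctly joined molecules spread across several peaks. Collecting only one then sacrifices the rest.

Here that partner is DOTA, which can emerge carrying one to three extra p-nitrophenyl groups, for reasons not yet established. You may therefore see up to three later peaks holding some of your antenna. Their share can't be forecast, and their nitrophenyl absorbance will inflate it by UV.

These adducts are heat-labile, so check by LC-MS for steps of 121.02 above the product mass. If you find them, postpone evaporation and stir the basic mixture at 70 °C for about 3 hours. Confirm on a cooled sample that they have given way to product, and then load the column.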